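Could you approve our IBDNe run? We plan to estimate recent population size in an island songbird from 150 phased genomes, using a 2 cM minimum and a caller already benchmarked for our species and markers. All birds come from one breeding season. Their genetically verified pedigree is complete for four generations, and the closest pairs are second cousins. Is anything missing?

A single season on an island made me think about family members in the sample, since a few very similar pairs can distort distant parts of a fitted history. In malaria parasite simulations, segments from ancestors under 1.5 generations ago can deepen a false dip near generation 20, and a longer cutoff leaves them in. Reports are mixed, so it is something to check wherever immediate relatives are sampled.

Your pedigree already supplies that check. Segments so young require pairs such as siblings, half siblings, or parent and offspring, whereas your closest pairs meet at their great-grandparents, three generations back. There are no such segments to remove. Keep all 150 birds and run it at 2 cM as planned.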